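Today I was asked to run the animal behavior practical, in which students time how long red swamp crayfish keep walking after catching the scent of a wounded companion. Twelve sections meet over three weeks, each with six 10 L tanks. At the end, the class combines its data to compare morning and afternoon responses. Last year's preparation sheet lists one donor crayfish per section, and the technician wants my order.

I should prepare one shared stock from three donors and freeze a tube for each section. Otherwise, students comparing sections are also comparing donors, and we kill four times as many. My basis is northern crayfish, whose wound rinse survives about a month of freezing and still works when one donor's share is made up to 10 L.

That may not hold for red swamp crayfish, and success differs between labs. Before term, I will run thawed rinse beside fresh rinse and plain water at classroom strength, proceeding only if both rinses slow walking comparably and more than water.

For the stock, males and females get ten minutes of chilling, then a midline split. I will cut each through both claw palms and three abdominal joints and run 10 mL of water over all ten faces. After filtering and mixing, 20 mL tubes go directly to −20°C.

Each section will dilute its tube to 200 mL, dose 20 mL per cue tank within about 3.5 hours, and keep water tanks to reveal any weakening.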